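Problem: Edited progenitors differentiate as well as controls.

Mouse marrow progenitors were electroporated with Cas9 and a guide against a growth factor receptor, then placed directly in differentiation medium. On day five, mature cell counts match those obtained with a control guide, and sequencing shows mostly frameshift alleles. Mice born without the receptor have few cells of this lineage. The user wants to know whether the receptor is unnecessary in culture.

Likely cause: The cells may have passed the receptor-dependent step while they still had receptor. Electroporation only starts the process. Editing takes time, some cells keep a working allele, and existing RNA and protein persist. Sequencing on day five cannot tell you what protein was present on day one.

Work through these steps, giving priority to the first two.

1. Sample daily, sort each differentiation stage, and measure the fraction of disrupted alleles.
2. Stain for the receptor at each stage. Calculate the fraction remaining as (edited − background) / (stage-matched control − background), using fluorescence intensities. Inspect the histograms, because an average can hide a mixture of negative and fully positive cells. Genotype sorted bright and dim cells to learn whether edited cells still carry protein. Expect a null-like defect only if most cells lose it before the step that requires it.
3. Follow edited and unedited cells within each culture. A falling edited fraction suggests selection for cells that escaped. A rising fraction early on is consistent with continuing, tolerated editing.
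4. Stimulate with ligand and measure an immediate response, such as STAT5 phosphorylation if the receptor uses that pathway. Check a downstream target too, but count cells separately, because a target can decline without any cell loss.
5. Run germline-null progenitors alongside, using young donors and confirming that their starting populations are comparable. Alternatively, hold edited cells in maintenance medium until the protein has gone, and verify that equally held controls still differentiate.

Interpretation: Normal output shows that the cells tolerate the loss you achieved. While receptor remains, you cannot separate residual signalling from a requirement that has already passed. The defect in null mice could also originate in other cell types. If the receptor disappears early from nearly all cells and output stays normal, you can reasonably call it unnecessary in this culture.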